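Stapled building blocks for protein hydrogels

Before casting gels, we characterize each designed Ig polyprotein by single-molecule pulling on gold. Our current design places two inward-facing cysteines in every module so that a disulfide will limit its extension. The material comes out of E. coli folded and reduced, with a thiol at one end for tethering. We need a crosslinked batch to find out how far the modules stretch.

Plain peroxide is the customary oxidant, but it can leave inward-facing pairs mostly unreacted for days.

1. Remove EDTA and reductants so that copper can work.
2. Combine 1 mM CuCl₂ with 0.3% peroxide overnight to catalyze stapling. Use room temperature if cold aliquots lag.
3. Regenerate the tether with 20 mM TCEP, ice-cold, for 30–60 minutes. Deeply buried staples survive.
4. Repurify by size exclusion, then confirm intact mass and shorter steps against untreated material, because the recipe is unproven beyond a few titin domains.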